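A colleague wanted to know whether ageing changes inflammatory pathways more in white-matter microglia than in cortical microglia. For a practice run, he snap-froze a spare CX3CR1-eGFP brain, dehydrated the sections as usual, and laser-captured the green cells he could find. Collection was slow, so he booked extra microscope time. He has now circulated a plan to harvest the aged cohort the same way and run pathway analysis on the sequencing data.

The harvest should change before any aged mice are used. Slow collection probably reflects the weak eGFP signal of untreated frozen tissue. Extra hours will not reveal faint cells, and picking only the brightest could skew the pathway comparison. Adding paraformaldehyde would improve visibility at the expense of RNA recovery and integrity.

He should instead protect unfixed brains with sucrose. This means perfusing 20 ml of phosphate-buffered saline, following with 20 ml of buffered 20% sucrose, and immersing overnight in cold buffered 30% sucrose. Only then should they enter isopentane at −40 °C. The benefit does not extend to his already frozen practice brain.

He should rehearse on another spare mouse, since the approach has been demonstrated in only one laboratory. Its 8-µm sections need one minute each in 70%, 95%, 100% and 100% ethanol, ten minutes of xylene split between two baths, and at least an hour under vacuum. If microglia are clear in both regions once dry, and the residual tissue has an RNA integrity number around 8 or higher, he can commit the cohort.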